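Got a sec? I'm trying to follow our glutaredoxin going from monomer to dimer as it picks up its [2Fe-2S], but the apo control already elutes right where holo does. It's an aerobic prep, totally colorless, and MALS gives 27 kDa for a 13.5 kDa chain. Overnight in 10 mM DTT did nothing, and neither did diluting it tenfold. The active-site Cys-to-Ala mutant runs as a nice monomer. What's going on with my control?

My bet is a dimer bridged by a stray metal, probably zinc. Zinc can occupy the cluster's cysteine site, is colorless, and can survive DTT and dilution. A buried disulfide is the runner-up. To distinguish them, denature an aliquot with 20 mM N-ethylmaleimide and run nonreducing SDS-PAGE.

- A monomer band points to metal. Incubate overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, then repeat SEC-MALS alongside untreated protein at the same concentration. Overnight 10 mM EDTA with 5 mM DTT may also work. ICP-MS before and after will identify any metal and confirm its removal.
- A dimer band points to a disulfide. Try 10 mM neutralized TCEP, adding 2 M urea if needed.

If neither works, unfold in 6 M guanidine with EDTA and DTT, then refold anaerobically. Use the resulting monomer as both control and starting material. Desalt into glutathione buffer before reconstituting, since chelators steal iron. Follow 420 nm alongside 280 nm so you can tell which dimer carries cluster.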